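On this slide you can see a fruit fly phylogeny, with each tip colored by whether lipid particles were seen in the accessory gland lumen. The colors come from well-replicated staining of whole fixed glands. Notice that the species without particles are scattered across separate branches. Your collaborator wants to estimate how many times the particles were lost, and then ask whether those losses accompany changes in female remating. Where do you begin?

Recode those negative tips as unknown until someone punctures the glands and stains them again. One species' wall can block dye while its sister's admits it, however many males you dissect, and each false absence can invent a loss on your tree.

Image the retained secretion near the puncture, with a positive species opened alongside. If particles stain for lipid, enter present. Enter absent only when exposed contents stay negative, a chemically different dye agrees, and label-free imaging shows no similar particles. Leave conflicts unknown. Then count your losses and test remating.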